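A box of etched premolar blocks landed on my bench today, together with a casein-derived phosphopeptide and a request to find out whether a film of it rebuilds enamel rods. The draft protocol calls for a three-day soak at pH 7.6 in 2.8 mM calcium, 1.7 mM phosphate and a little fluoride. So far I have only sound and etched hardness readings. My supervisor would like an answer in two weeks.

First I must switch the main incubation to artificial saliva and give it about six days. The drafted bath is so supersaturated that it could heap disordered mineral on every block, probably through spontaneous precipitation, fluoride notwithstanding. A useful film would then look useless. That bath can stay as a side arm, which also lets me test advice that rests on a single family of peptides.

Tomorrow I will write down the saliva's ingredients and warm both liquids, without teeth, at 37 °C for 24 hours. If the saliva throws sediment or its 405 nm signal climbs, I will cut its calcium, phosphate or pH and retest.

I need uncoated blocks and blocks with the dephosphorylated peptide, and both should collect little mineral. Daily solution changes mean coming in over the weekend.

After three and six days, I will fracture blocks to see whether parallel crystals continue out of the enamel, then indent for recovery, (treated − etched)/(sound − etched). If only the phosphopeptide gives a thin ordered layer, I will incubate longer.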